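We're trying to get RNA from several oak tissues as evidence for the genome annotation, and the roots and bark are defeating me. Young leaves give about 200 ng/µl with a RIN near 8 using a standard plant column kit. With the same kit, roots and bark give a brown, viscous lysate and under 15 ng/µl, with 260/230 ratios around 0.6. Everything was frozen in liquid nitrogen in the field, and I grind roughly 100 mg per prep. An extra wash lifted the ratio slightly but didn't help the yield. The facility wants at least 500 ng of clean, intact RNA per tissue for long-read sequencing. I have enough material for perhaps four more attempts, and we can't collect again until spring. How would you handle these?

Switch to CTAB with lithium chloride precipitation, because tannins and polysaccharides are almost certainly overwhelming the column. Practise on any fresh oak twig first.

Grind 100 mg frozen with PVPP, then add 1.5 ml of 65°C buffer (2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris pH 8, 25 mM EDTA, fresh 2% mercaptoethanol). Incubate for ten minutes and extract twice with chloroform:isoamyl alcohol (24:1), working in a hood.

Add LiCl to 2 M, leave overnight at 4°C, and spin cold at 16,000 g for 30 minutes. Wash with 70% ethanol, resuspend, treat with DNase and column-purify into 15 µl.

Check integrity and quantify by Qubit, pooling preps if short. If it's still dirty, try Sigma's Spectrum kit with 50 mg.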